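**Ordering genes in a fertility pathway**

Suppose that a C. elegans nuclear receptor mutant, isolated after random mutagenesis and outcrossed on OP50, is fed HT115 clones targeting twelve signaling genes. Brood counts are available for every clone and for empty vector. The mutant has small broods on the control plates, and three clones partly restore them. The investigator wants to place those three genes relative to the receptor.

Such counts arise from the whole genome responding to both the knockdown and the food. A background mutation, like the copper importer lesion in RB2355, can be nearly harmless on OP50 yet severe on HT115 alone, so the suppressors might have nothing to do with the receptor. Before ordering genes, compare growth and broods of several outcrossed lines with an independent receptor allele on pure empty-vector HT115. Use bleached eggs, because even 1% OP50 can hide the defect. Keep matching lines, and build the pathway only from suppression seen with both alleles.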